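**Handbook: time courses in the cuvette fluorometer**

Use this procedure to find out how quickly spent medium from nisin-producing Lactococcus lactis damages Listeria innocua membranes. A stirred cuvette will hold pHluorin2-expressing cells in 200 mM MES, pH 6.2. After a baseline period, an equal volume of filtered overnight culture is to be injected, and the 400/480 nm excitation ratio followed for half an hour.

1. **Titrate the filtrate to pH 6.2 with 1 M NaOH before loading the syringe.** This step matters most. Lactate-rich filtrate near pH 4–4.5 can weaken the signal and remove both excitation peaks despite the MES. Neutralizing prevents this, as is known for this sensor with one nisin-producing strain.
2. **Run medium and permeabilized controls.** They define the ratios of intact and damaged cells.
3. **Cycle excitation through 400, 440 and 480 nm, with emission at 520 nm.** The software will draw a ratio trace even after the peaks vanish, so that trace alone cannot tell you when damage occurs.
4. **Require F440 < (F400 + F480)/2 at each time point.** A working reporter has a dip between its peaks. Losing the dip signals collapse without revealing its cause.
5. **Calculate rates only from passing traces.** Otherwise you may be timing the loss of the spectrum.
6. **Save the filtrate from any failing run.** It may contain real activity, so verify that it is at pH 6.2 and inject it into fresh cells.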